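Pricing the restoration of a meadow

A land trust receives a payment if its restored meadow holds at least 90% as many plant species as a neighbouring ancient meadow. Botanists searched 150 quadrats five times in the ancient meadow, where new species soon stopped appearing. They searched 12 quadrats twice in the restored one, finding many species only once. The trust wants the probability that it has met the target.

The ratio depends on two richness estimates that can fail differently. Fit each with a data-augmented occupancy model. In JAGS with a Beta(0.001, 1) inclusion prior, expect the worse R-hat from the ancient meadow, because inclusion indicators can mix very slowly when almost nothing was missed. Vary their starting values, inspect each richness trace, check hyperparameters separately, and report sticking, which longer runs may not cure. The restored meadow will probably converge, but to a wide, often inflated estimate that flatters the ratio. Survey it further before certifying success.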